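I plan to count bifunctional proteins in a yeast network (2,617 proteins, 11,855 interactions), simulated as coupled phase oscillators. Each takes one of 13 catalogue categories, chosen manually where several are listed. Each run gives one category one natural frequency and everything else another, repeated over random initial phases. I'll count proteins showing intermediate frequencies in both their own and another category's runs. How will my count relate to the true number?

The obvious reading is that a protein linked to two functional modules is pulled between their frequencies, so counting such proteins estimates bifunctionality.

However, the labels also set those frequencies. Consider a single-function protein labelled A whose partners belong to B. In A's run, its neighbours drag it away from its assigned frequency. In B's run, they drag it towards theirs. Unless coupling locks it completely to them, it looks intermediate both times. Repeating over initial phases simply reproduces the error.

This need not be rare. Coarse categories often disagree with interaction neighbourhoods, and if just 5% of your proteins were mismatched, roughly 130 would be at risk. With about nine partners on average, and far fewer for many proteins, a few bad labels can dominate a neighbourhood.

Reassign proteins that follow another category, rerun, and check the survivors against independent annotations. As planned, your count will include label conflicts and probably overstate the proteins truly bridging two modules. Since it also misses second functions absent from the network, it gives a candidate list that cannot be equated with the true number.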